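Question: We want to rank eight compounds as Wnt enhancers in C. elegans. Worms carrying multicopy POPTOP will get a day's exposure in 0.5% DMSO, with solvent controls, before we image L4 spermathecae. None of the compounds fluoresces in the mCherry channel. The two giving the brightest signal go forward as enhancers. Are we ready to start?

Best answer: Glowing compounds are the usual concern, and you have excluded those.

What remains is that you are selecting for the highest output from an artificial sensor. That rewards anything which drives the sensor, possibly including a buildup of its transcription factor when the pathway stalls.

Spermathecal POPTOP can increase together with nuclear POP-1, although causation is unproven. Losing LIT-1, an activator that promotes POP-1 export, can give two to three times the normal signal. A compound that blocks LIT-1 could therefore win your contest.

Brightness alone cannot distinguish enhancers from blockers, so add a second stage. The effect isn't consistent across labs, so check it with a temperature-sensitive lit-1 mutant shifted for the last day. For each bright compound, image spermathecal GFP::POP-1, and count seam cells after exposure throughout larval development. Excess nuclear POP-1 with fewer than 16 cells per side suggests weakened signaling. Advance a compound as an enhancer only if localization and fate both agree.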